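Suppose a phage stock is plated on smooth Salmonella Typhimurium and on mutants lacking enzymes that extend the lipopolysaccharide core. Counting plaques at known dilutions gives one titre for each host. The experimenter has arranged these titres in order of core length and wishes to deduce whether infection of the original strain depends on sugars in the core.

Begin with what produces a plaque. Let C mean that a core-dependent route works, and P that an accessible protein supports infection without that sugar. Plaques form when C or P holds.

O-antigen can shield proteins, so wild type may have C true and P false. Cutting the main chain also removes O-antigen, potentially making C false and P true. Both cells yield plaques. An entirely sensitive series is therefore compatible with strict core dependence in wild type.

To isolate C, the core must change while the shielding stays constant. The procedure follows from that condition.

1. Delete waaB. Its product adds Gal II, a branch that is outside the chain carrying O-antigen.
2. Confirm a wild-type ladder on a silver-stained gel, because reduced shielding could make P true.
3. Complement the deletion to tie any defect to waaB.
4. Make ΔwaaL, which removes only O-antigen, and retain a truncation such as ΔwaaG.
5. Form ratios between hosts with matching coverage. The plating efficiencies are titre(ΔwaaB) / titre(wild type) and titre(ΔwaaG) / titre(ΔwaaL).
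6. Assay binding on every host, since even slow attachment can yield plaques overnight. Begin with 0.01 phage per cell for 20 minutes, adjusting from a wild-type time course. If S is the supernatant titre and F the cell-free control titre, the adsorbed fraction is 1 − S/F.

If ΔwaaB is resistant and its complement is sensitive, wild-type infection needs Gal II. If ΔwaaB is sensitive, nothing follows about main-chain sugars. Weak binding with normal plating on ΔwaaG suggests that the core helps attachment to rough cells. Resistance in ΔwaaL means O-antigen is required, making truncations uninformative.

This argument shows that a switch is possible, but its prevalence is unknown. Test P directly by deleting the candidate protein in smooth and rough cells. A receptor that O-antigen conceals should matter only in the rough ones.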